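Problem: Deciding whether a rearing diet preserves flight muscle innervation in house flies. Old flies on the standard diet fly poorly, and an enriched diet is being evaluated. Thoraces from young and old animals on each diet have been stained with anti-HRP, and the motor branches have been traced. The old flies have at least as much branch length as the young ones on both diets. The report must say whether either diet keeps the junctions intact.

These lengths come from an antibody that binds neuronal membrane, so a branch is traced even after its synapses have deteriorated. In aging Drosophila mutants that fly poorly, declining arbors often hold their length or grow. Your tracings therefore cannot show that either diet protects.

Co-stain for presynaptic Synapsin and postsynaptic dPak. Pick boutons using HRP alone, calculate 100 × positive boutons / all boutons for each marker, and compare the drop with age between diets. This advice is extrapolated from Drosophila, so first check the antibodies and the effect in a few house flies.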